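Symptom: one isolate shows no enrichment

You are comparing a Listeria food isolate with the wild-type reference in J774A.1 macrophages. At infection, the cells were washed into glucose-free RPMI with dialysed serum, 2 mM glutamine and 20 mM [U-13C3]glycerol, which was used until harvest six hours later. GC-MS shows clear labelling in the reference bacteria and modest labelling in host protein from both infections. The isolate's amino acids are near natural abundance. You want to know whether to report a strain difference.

A blank bacterial result can mislead when glucose is present during labelling. In these macrophages, as little as 2.5 mM can prevent glycerol carbon from appearing in either host or bacterial protein, although the threshold and mechanism are not established. Your labelling medium contained no glucose, so that explanation does not apply. The labelled host and reference confirm delivery. Keep the medium as it is and proceed with the ordinary comparison.

1. Check host viability and bacterial counts for both infections. An isolate that barely grew would make little new protein, whatever it could consume.
2. Confirm that the isolate's amino acid peaks are strong enough for reliable isotopologue measurements.
3. Correct for natural abundance, then calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n. Here n is the number of amino acid carbons measured, and fᵢ is the fraction of molecules in which i are labelled.
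4. Compare alanine, aspartate and glutamate between strains across your biological replicates. Host enrichment of only a percent or two is normal, and the reference bacteria should be several times higher.
5. Look particularly at triply labelled aspartate. Listeria synthesises this amino acid itself, whereas some of its alanine may come from the macrophage.
6. If growth and signal are adequate and the gap is consistent, report that the isolate incorporates less carbon from supplied glycerol than the reference under these conditions.

A strain difference is the reasonable reading. State the medium and labelling time in your report, since the values describe those conditions. The measurement does not identify which step in uptake or catabolism differs, and it cannot detect use of unlabelled glycerol from the host.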